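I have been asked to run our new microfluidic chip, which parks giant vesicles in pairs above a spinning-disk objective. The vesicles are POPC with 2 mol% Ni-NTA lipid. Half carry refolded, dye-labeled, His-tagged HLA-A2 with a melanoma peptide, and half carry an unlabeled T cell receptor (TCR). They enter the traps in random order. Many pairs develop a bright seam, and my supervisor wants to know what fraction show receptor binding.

Can I just count bright seams? Random loading puts two HLA vesicles in about a quarter of the pairs. Class I peptide-MHC prepared this way can stick vesicles together and gather between them unaided, so I could get a respectable count with dead TCR. A trap does nothing to prevent that.

First I need to know who touches whom, so the TCR vesicles get a distinct lipid dye.

Then I need an HLA-only run at the same loading, flow and contact time. From background-subtracted means, I will calculate R = I(contact) / [I(free A) + I(free B)]. A seam twice as bright as either vesicle is mere overlap, with R = 1. Because traps push membranes together, I will check that a lipid dye and CD58 alone both stay near 1. CD2 vesicles paired with CD58 vesicles should exceed it.

I will report HLA–HLA and HLA–TCR pairs separately, beside the HLA-only baseline, for at least three preparations. The evidence for self-binding comes from one laboratory, so its size on our chip is something I have to measure.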